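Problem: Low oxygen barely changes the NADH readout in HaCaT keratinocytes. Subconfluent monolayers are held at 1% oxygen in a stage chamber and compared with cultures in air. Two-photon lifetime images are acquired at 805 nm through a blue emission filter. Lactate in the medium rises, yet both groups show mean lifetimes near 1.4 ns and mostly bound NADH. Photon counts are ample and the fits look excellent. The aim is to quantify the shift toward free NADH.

Likely cause: The telling detail is 805 nm excitation in a keratin-rich cell. From about 780 nm upward, keratin takes a rapidly growing share of the blue signal. Its lifetime, around 1.5 ns, lies within the bound NADH range, so an excellent fit can conceal it in the slow component. This background can mute a real metabolic response, even in undifferentiated cultures.

Main fix: Record new images at 720–750 nm with detection around 450–470 nm. Reprocessing is unlikely to rescue the old files. Keratin overlaps mitochondria too closely for dependable masking, and an extra exponential cannot be trusted to separate it.

Procedure:

1. Step the laser from 725 to 810 nm on solutions of NADH, keratin and both together to see where keratin takes over on this microscope.

2. Repeat on HaCaT cells and keratin-free cells such as fibroblasts. A drift toward 1.5 ns confined to the HaCaT cells implicates keratin. Lock the excitation below that drift for both oxygen levels.

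3. Model the new decays as a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response.

4. Plot each group's distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It reproduces better than individual parameters but still contains keratin.

5. Blot lysates from both groups to learn whether hypoxia changes keratin abundance, which could imitate or offset a metabolic shift.

6. Where practical, compare keratin 5 or 14 knockdown with a non-targeting control. Expect τm to shorten somewhat even with short excitation, which reduces interference without abolishing it.

Reporting: Describe a₁/a₂ as apparent. It is approximately the true free-to-bound ratio multiplied by (1 − k), where k is keratin's unknown share of the slow amplitude. Knockdown cannot determine k, because it may disturb metabolism, pH and viscosity too. Evidence outside solutions and monolayers is limited, so repeat the wavelength series before moving to layered cultures.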